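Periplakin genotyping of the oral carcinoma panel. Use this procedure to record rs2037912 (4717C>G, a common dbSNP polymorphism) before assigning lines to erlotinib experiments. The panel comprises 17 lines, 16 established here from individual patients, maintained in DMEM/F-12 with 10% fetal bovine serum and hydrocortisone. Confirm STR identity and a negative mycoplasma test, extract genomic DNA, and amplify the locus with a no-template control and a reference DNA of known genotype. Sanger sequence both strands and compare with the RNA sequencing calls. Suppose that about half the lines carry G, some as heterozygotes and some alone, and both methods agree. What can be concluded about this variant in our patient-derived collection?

The natural reading is that the collection carries a common inherited polymorphism, as would be expected of lines from unrelated patients. Agreement with RNA sequencing also shows that the G allele is expressed.

Cross-contamination could spread one genotype through a panel, but distinct STR profiles exclude that. Allele dropout or a sequencing error is unlikely when both strands, the controls and an independent method agree. The same substitution arising repeatedly in tumours or in culture is far less plausible than inheritance of an allele already common in the population. A line showing only G may be homozygous or may have lost its C allele, but it is a carrier either way.

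The straightforward reading holds: about half the lines carry rs2037912 G, almost certainly from the patients' germline. Its presence at this frequency is not in itself evidence of a role in oral carcinoma or erlotinib response. Record each line as C only, C/G or G only, and use those groups when assigning lines to the erlotinib experiments.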